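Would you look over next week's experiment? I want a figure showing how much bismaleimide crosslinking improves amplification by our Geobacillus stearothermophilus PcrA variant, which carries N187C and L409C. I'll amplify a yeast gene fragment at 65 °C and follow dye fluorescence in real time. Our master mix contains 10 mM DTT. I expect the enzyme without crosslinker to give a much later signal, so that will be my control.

Your control may come up much earlier than you expect. Positions 187 and 409 lie about 4 Å apart in the closed enzyme, and the cysteines form a disulfide unaided, locking it in the active state. Your master mix won't prevent that enzyme from driving amplification, since inhibition needs upward of roughly 50 mM DTT. Assume the control is at least partly locked.

Lay out two rows using the same protein preparation. Put untreated enzyme in the first. For the second, reduce the protein, remove the reductant and add bismaleimide straight away. Use an identical, limiting amount of helicase in every well, and set the columns to final concentrations of 0, 10, 50 and 100 mM fresh DTT, starting from a DTT-free mix.

High DTT cleaves the disulfide and largely spares the crosslinked enzyme. Look for the column where the untreated signal is most delayed while the crosslinked signal holds up. If there isn't one, try a single-cysteine control. Otherwise, build your figure around that column and show the whole series beside it.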